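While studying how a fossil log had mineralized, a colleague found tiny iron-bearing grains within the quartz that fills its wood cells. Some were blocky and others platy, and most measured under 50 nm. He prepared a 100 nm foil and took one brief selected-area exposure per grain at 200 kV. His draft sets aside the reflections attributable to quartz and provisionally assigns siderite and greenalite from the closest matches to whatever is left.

Those assignments are not yet secure. A beam diffracted by a grain can diffract again in the cell filling, so the leftover spots need not represent real lattice planes in either.

The most useful change is to let the microscope destroy the quartz's crystallinity first. At 200–300 kV, enclosed siderite and greenalite outlast it. That knowledge comes from hands-on work with chert and has not been quantified, so he should confirm it on a dispensable grain in the wood.

He should photograph the cell textures, calibrate, and make any iron valence measurements beforehand. Next he should take a baseline pattern and leave the full selected area under normal imaging illumination, condensing a little if progress stalls while avoiding full focus. When the quartz spots have dissolved into a haze near 4 Å, the spots that depended on them will have gone too. Sharp reflections that remain where they were in the baseline are the ones to index, while newcomers suggest decomposition.

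He should test several blocky grains against siderite's 3.59, 2.79, 2.35 and 1.73 Å spacings and the corresponding angles. For edge-on plates, 7.2 Å establishes only a family of layer silicates, and calling them greenalite also takes the superlattice at around 23 Å.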